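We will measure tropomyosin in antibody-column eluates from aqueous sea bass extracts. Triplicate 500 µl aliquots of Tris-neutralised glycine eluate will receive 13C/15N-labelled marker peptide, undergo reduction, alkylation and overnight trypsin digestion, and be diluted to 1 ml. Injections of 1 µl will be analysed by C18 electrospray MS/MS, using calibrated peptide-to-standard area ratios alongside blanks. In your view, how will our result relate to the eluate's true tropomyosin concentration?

If your result were wrong despite clean blanks and good calibration, one suspect would be altered ionisation from glycine, Tris or fish components. However, your 13C/15N peptide co-elutes with the native one and experiences the same suppression or enhancement, so the ratio holds. Suppression would have to push the signals near the quantification limit to matter. That is unlikely with an antibody-purified sample, a 1 µl injection and buffer salts that mostly pass through C18 early.

The step your standard cannot see is release of the marker from intact protein. If only 70% were released, you would read about 30% low with excellent triplicates. A large shortfall would need a digest that remained acidic or a resistant cleavage site. You have neutralised the eluate, though, and tropomyosin is a soluble, lysine- and arginine-rich protein that overnight trypsin should digest well. Acidic neighbouring residues can slow individual sites, so a modest shortfall is more plausible than gross failure. Confirming a pH near 8 and digesting a known amount of tropomyosin would put a number on it.

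I expect your result to be close to the true eluate concentration, with any residual bias probably slightly low and little distortion from the matrix. Convert moles of marker to moles of tropomyosin chain, and multiply by two if your calibration reports concentration in the final 1 ml. The value describes the eluate, so working back to the fish would also require extraction and column recoveries.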